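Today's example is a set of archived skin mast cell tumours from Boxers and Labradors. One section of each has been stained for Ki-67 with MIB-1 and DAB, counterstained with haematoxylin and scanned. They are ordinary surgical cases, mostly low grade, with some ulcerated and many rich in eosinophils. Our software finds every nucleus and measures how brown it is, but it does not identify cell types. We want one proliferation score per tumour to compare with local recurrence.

The score to use is strongly stained nuclei per square millimetre.

You might expect eosinophils, which do not divide, simply to dilute the percentage of brown nuclei. However, eosinophils and neutrophils often take up weak, nonspecific stain, and reactive stromal cells label too. Whenever these cells score positive more often than tumour cells, the percentage rises, which happens easily in a slowly proliferating tumour. Dividing all brown nuclei by area keeps every false positive, so you must also sort by intensity.

First, outline the whole tumour, leaving out ulceration, adnexa, large vessels and lymphoid aggregates.

Second, grade inflammatory cells relative to tumour cells as negligible below 1%, mild at 1–10% or marked above 10%.

Third, measure mean DAB in each nuclear centre to limit edge and background signal.

Fourth, on a scale from 0, the darkest, to 255, provisionally call nuclei strong below 70, moderate at 70–120, weak at 120–170 and negative above 170. With optical density defined as log10(255/value), strong is above about 0.56, though programs differ.

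Fifth, and this deserves most of your time, adjust those limits on your own inflamed slides. Recognisable granulocytes must fall outside the strong class while clearly labelled tumour nuclei stay inside. Compare staining protocols and scanners before fixing the limits.

Sixth, divide the strong count by tumour area in mm². Save percent positive and all class counts too, because you are omitting some paler, proliferating tumour cells.

Finally, inspect overlays in granulocyte-rich areas, compare with manual counts, flag markedly inflamed tumours as unreliable and repeat the recurrence analysis without them.

This appears to reduce the bias, but showing tumour specificity requires double labelling, such as KIT with Ki-67. If your granulocytes are unstained, expect dilution and less benefit. Evidence on prognosis is exploratory, and manual hotspot cutoffs do not apply to whole sections.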